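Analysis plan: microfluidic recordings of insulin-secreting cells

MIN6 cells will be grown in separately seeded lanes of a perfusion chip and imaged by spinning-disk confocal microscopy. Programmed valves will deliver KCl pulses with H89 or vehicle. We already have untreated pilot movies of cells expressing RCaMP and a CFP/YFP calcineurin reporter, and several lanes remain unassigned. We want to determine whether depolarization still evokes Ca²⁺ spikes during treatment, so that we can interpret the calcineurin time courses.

Assign the spare lanes to cells co-expressing YC-Nano50 and RCaMP, and decide whether spikes occur from YC-Nano50. These cells must lack the calcineurin reporter, because both constructs emit through CFP and YFP.

The pilot configuration is insufficient because RCaMP can remain flat under H89 despite continuing spikes. Occupancy is approximately Cⁿ/(Kdⁿ + Cⁿ), where C is the Ca²⁺ concentration. Taking n = 2 for illustration, a rise from 50 to 150 nM spans about 2% of an early RCaMP's range (Kd near 1 μM) but 40% of YC-Nano50's (Kd near 50 nM). Confocal optics do not change this, and a strong ionomycin response does not demonstrate sensitivity to small rises.

The remaining steps are as follows.

1. Seed the reporter lanes and YC-Nano50 lanes from the same passage, keeping RCaMP in both.
2. Run each lane type with vehicle and with H89 under one valve program, including buffer-only switches. Imposed pulses avoid reliance on spontaneous oscillations, which kinase inhibitors can disrupt.
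3. Start H89 before the first pulse and include it in every reservoir feeding treated lanes.
4. Subtract background, then divide each cell's yellow/cyan ratio and red intensity by their baselines. Require both Ca²⁺ indicators to follow every vehicle pulse.
5. In both arms, score YC-Nano50 rises that align with KCl delivery, reverse on washing, and exceed the switching artifacts.
6. If only YC-Nano50 responds, report spikes that persist in parallel lanes but escape RCaMP. If neither responds, verify that YC-Nano50 is unsaturated at rest before reporting no detectable spikes. Calcineurin steps beside a flat Ca²⁺ trace will prompt a review of sensitivity.

Matching peak ratios will not be read as matching amplitudes, because YC-Nano50 saturates and buffers Ca²⁺. RCaMP will distinguish the larger rises. The affinity explanation rests on limited, uncalibrated evidence, and this design excludes neither direct interference with RCaMP nor off-target actions of H89.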